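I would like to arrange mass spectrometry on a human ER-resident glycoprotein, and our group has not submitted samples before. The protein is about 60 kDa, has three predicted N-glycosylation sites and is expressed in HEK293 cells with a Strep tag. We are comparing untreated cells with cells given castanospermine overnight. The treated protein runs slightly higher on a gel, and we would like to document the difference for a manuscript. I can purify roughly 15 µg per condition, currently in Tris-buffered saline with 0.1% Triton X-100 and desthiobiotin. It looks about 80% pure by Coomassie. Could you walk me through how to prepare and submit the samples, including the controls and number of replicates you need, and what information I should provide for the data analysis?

I would use glycopeptide LC-MS/MS, submitted as gel bands, to compare the glycans at each site. Castanospermine inhibits ER glucosidases I and II, so your shift probably reflects retained glucoses, adding 162 Da each, up to three per glycan. Your amount and purity are sufficient, and the gel removes the desthiobiotin and the Triton, which badly interferes with MS.

Prepare three independent biological replicates per condition, with treated and vehicle cultures handled in parallel. Run about 5 µg of each on reducing SDS-PAGE, leaving empty lanes between samples, and stain with colloidal Coomassie. Wearing gloves, excise each band with a clean blade, including its full height so that you keep every glycoform. Send the slices cold in labelled low-binding tubes with a little water, plus a blank gel slice. Freeze the remaining protein at −80 °C.

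Send the sequence before preparing anything, because each site needs to fall on a separate, manageable peptide. Trypsin is the default after reduction and alkylation, with chymotrypsin or Glu-C for awkward sites. Request stepped-energy HCD, and have part of each digest treated with PNGase F in oxygen-18 water to estimate site occupancy. Intact mass analysis is a useful addition for showing the total shift, but needs detergent-free protein.

As your own control, blot both samples with and without Endo H. If the digested bands run together, the difference lies in the N-glycans, and you have a useful figure panel. If a gap remains, even after complete PNGase F digestion, ask for a search for other modifications and for an uncleaved signal peptide, which would add a similar mass. Glucose and mannose have identical masses, so MS reports hexose counts. Enrichment of glycans with 10 to 12 hexoses strongly supports glucose retention, while firm assignment needs released-glycan chromatography or glycosidase digestion.

For analysis, provide the tagged sequence, expected signal peptide cleavage, predicted sites, host cells, buffer, treatment dose and duration, gel image and replicate pairing. Ask for relative glycoform abundances per site, and specify that the search must include glucosylated high-mannose glycans, which default libraries may omit. Keep the raw files for deposition in PRIDE.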